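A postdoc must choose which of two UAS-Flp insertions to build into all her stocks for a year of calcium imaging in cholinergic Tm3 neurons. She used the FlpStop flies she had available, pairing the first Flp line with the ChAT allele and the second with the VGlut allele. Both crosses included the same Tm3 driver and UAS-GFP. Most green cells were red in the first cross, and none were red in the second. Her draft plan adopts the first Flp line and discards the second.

Compare both Flp lines with the ChAT allele before choosing either one. The present comparison changes the reporter's host gene along with the recombinase, and that alone could explain the whole difference.

A UAS reporter within a gene can remain entirely dark despite GAL4 and Flp, apparently in cells that silence the locus. Tm3 neurons express ChAT but are not glutamatergic, so the VGlut allele could give zero even with excellent Flp. Evidence for this effect covers few pairings, and it does not separate reporter repression from a local failure to invert.

Repeat the crosses with the same driver, age and temperature. Divide double-positive cells by GFP-positive cells in each brain, and choose on those fractions, which are lower bounds on inversion.

Also cross the VGlut allele to nSyb-GAL4 with the proven Flp line. A restricted red pattern would show that the allele works, whereas continued darkness would implicate the stock or cross. For each gene in the imaging project, check expression in Tm3 before relying on red signal to select cells.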